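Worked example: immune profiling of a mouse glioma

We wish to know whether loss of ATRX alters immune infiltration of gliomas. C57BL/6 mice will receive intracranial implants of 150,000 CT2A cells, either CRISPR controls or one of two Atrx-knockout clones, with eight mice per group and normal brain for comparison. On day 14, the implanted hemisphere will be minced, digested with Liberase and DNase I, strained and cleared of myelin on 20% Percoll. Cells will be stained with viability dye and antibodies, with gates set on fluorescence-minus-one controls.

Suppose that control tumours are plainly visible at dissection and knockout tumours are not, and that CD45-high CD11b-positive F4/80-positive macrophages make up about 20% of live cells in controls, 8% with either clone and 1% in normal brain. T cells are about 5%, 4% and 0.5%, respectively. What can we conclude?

I'll follow a macrophage from tumour to percentage. At mincing, it joins cells from the entire hemisphere. Digestion and Percoll then discard myelin and most neurons, but microglia and other brain cells remain in the denominator alongside tumour cells. My final number therefore depends on both infiltration and how much tumour there was.

Could size explain the gap? Subtracting normal brain leaves 19 points against 7, so the tumour's share of recovered cells need only be roughly two- to threefold smaller. With one tumour visible and the other not, that is entirely plausible.

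Do the T cells rescue the comparison? Equal dilution would bring them to about 2%, yet I see 4%. The macrophage-to-T-cell ratio falls from 4 to 2, which dilution alone doesn't explain. But that could mean fewer macrophages, or unchanged macrophage density with more T cells, and smaller tumours may have a different mix regardless of genotype.

I can conclude that knockout-implanted hemispheres have less visible tumour, a lower macrophage fraction and an apparently shifted immune balance. I cannot conclude that ATRX loss reduces macrophage infiltration or leaves T-cell infiltration unchanged. I would confirm engraftment histologically and count both populations per tumour area, including size-matched tumours, such as controls harvested earlier.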